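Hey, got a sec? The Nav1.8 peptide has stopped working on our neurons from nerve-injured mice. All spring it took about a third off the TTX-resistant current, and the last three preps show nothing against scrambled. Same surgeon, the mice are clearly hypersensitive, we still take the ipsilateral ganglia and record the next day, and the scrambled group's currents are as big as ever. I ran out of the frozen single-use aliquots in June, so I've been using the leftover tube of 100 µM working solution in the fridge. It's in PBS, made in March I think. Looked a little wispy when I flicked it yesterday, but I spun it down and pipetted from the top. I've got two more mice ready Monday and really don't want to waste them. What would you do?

I'd retire that tube and get fresh peptide. It has very likely aggregated after months in PBS, and spinning removed the aggregates, leaving you a much lower dose. The wisps could also be microbial growth, but the fix is the same.

1. Look for lyophilized peptide today, or order more. If it won't arrive by Monday, postpone the mice, provided your protocol and post-injury window allow it.
2. Dissolve it as you did in spring, ideally as a concentrated stock in sterile water or DMSO, depending on solubility. Freeze single-use aliquots at -80°C in low-binding tubes and dilute on the day.
3. Remake the scrambled control too, so they're matched.
4. Split each mouse's neurons between fresh peptide and fresh scrambled, recording blind. Getting your one-third reduction back is the test that matters.

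For a quick check now, measure the old supernatant by A280 if the peptide contains tryptophan or tyrosine, or by HPLC otherwise. Don't try rescuing it by sonicating or adding more, as you won't know the dose.

If the mice can't wait, use them for injury baseline recordings or bank the ganglia. If fresh peptide also fails, check its mass and purity before changing the prep. Flag those last three preps as using suspect reagent, since they aren't evidence against your spring result.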